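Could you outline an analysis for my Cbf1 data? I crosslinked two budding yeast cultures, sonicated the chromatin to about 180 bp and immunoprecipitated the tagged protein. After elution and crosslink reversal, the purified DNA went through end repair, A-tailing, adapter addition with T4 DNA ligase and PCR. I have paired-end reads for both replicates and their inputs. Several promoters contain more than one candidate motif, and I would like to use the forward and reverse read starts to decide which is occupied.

The standard strand-shift analysis suits these libraries. It becomes unreliable when libraries are made by on-bead Tn5 tagmentation, which can favor longer inserts and place both strands' 5′ ends on both sides of the protein. Your adapters were ligated to purified, sonicated DNA, so your read starts mark the breakpoints of fragments that spanned the crosslink. Forward ends should lie to its left and reverse ends to its right, and you can proceed as usual.

1. Align the read pairs and measure the insert sizes in each replicate. The sonication breakpoints set your resolution, so confirm that the replicates are similar.
2. Choose strong, isolated Cbf1 motifs as references. Leave out the promoters with several motifs for now, since overlapping signals would distort the profile.
3. Plot each strand's 5′ ends around the references in both 200 bp and 2 kb windows. The wider view reveals any shoulders. Expect two broad lobes, separated by up to roughly one insert length.
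4. Subtract background, then calculate (forward ends left of the motif + reverse ends right of it)/(all ends in the window). In this routine check, values near 1 indicate clean separation and 0.5 indicates complete mixing.
5. Measure the lobe separation d. Shift forward ends right by d/2 and reverse ends left by d/2, smooth the combined signal, and take each summit. You can also use (forward mode + reverse mode)/2.
6. Set your assignment tolerance from the summit-to-motif distances at the reference sites and the agreement between replicates.
7. Return to the promoters of interest and assign each summit to a motif within that tolerance. Report candidates that lie closer together than the tolerance as unresolved.

There is no reason to remake the libraries. You would need a method such as ChIP-exo only if a particular promoter demanded near-base resolution.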